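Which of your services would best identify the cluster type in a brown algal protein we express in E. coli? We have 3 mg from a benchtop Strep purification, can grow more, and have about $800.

I'd choose low-temperature EPR on as-purified and dithionite-reduced samples, supported by a UV-visible spectrum and iron analysis. Ask for a quote including helium time, and prioritise EPR if $800 won't cover everything.

Record the spectrum yourself first, from 250 to 700 nm, since you get the sample back. Peaks near 330, 420 and 460 nm suggest [2Fe-2S], while a broad shoulder near 400 nm suggests [4Fe-4S] or [3Fe-4S]. EPR then separates them: [3Fe-4S] gives a signal near g = 2.01 without reduction, reduced [2Fe-2S] usually remains visible at 70 K, and reduced [4Fe-4S] generally needs temperatures below about 30 K.

Each tube needs roughly 250 µL at 100 to 200 µM cluster, so a pair could consume all 3 mg of a 30 kDa protein. Air can also degrade [4Fe-4S] to either of the other forms. I'd therefore use this batch for the spectrum and iron analysis, and purify another 5 to 10 mg for EPR, anaerobically if possible. The effect of air varies between proteins, so compare the two batches' spectra and trust the anaerobic one if they differ. Reduce one EPR sample with 2 mM fresh dithionite at pH 8 without oxygen, freeze both in quartz tubes with 10% glycerol, and send them in a dry shipper.

Mössbauer is the better choice if both samples prove EPR-silent, but it needs iron-57 labelling and probably a larger budget. If your protein stays soluble only when purified in air, send that for EPR, but treat the cluster type as provisional until checked independently, for example by whole-cell Mössbauer of induced and uninduced cultures.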